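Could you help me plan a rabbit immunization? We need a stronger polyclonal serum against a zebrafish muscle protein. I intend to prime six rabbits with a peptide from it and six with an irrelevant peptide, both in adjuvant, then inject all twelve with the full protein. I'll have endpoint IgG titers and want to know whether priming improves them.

Add rabbits primed with adjuvant alone, and give them the entire protein course. In mice immunized intranasally, at least one irrelevant priming peptide cuts anti-protein titers about threefold, which makes an ineffective test peptide look helpful. Whether that carries over to rabbits or injected protein is unknown, and the extra group checks it for your system.

Run ANOVA on final log titers, with confidence intervals for the group differences. If the irrelevant peptide falls below adjuvant alone, report suppression. Adopt priming only if the muscle peptide beats both comparison groups.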